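Read a bacterial gene-silencing screen hastily, and you may discard the CRISPR guides aimed at the template strand as duds. They do repress weakly, and for genes whose dosage is critical, such as those for ribosomes, weak repression can raise stress tolerance. Real hits go out with the supposed rubbish.

Designers of genetic circuits can stumble similarly by assuming that ample repressor shuts a T7 promoter. Some output persists, possibly because polymerase slips in after DNA replication, and it grows with promoter strength. In either field, a small remainder becomes important when the source is strong or the response sensitive.

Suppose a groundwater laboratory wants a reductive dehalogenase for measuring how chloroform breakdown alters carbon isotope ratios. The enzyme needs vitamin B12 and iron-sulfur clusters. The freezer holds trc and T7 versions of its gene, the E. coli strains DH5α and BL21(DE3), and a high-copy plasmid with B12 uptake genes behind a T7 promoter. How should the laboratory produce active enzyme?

One component appears to dictate the whole design, because it should be switched off in any other setting. Biological switches, though, seldom close completely. Only BL21(DE3) makes T7 polymerase, so in DH5α the uptake plasmid looks like another dud guide. Its many copies could nevertheless be a strong source, read by the host's own polymerase, and a vitamin-starved enzyme could respond sensitively. Dismissing that possibility means dropping a useful plasmid or overlooking a useful host.

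The best starting point here is trc in DH5α with the uptake plasmid included. The host's advantage is an empirical matter: it can be severalfold, though the evidence is narrow. The plasmid can roughly double cofactor loading and activity, perhaps through background transcription, and should be checked against empty vector. Add 1 µM hydroxocobalamin at an optical density of 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce overnight at 15 °C with 1 mM IPTG, excluding oxygen thereafter.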